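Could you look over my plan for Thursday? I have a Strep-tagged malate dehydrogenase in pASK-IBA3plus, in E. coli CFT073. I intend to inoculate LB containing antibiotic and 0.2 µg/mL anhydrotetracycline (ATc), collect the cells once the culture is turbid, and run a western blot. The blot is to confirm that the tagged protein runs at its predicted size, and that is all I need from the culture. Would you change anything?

Your schedule is fine. Adding that dose at inoculation does slow CFT073 carrying even empty pASK-IBA3plus in LB. If you were asking whether the enzyme inhibits growth, I would have you induce at OD600 0.5 and compare with the empty vector induced at that density.

Your answer, though, is the position of a band, and no conclusion rests on how quickly the cells multiply. Put the ATc in from the start, harvest when you have enough cells, and run the lysate beside a size marker as planned.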